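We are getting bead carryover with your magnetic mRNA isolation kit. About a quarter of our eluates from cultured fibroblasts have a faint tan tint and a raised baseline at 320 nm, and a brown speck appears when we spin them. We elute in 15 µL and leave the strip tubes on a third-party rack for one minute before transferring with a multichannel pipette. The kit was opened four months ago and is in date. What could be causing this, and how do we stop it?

The most likely cause is incomplete capture on the rack. The tint, 320 nm baseline and speck all fit bead carryover, and 15 µL may sit below the magnets on a third-party rack, making one minute too short. The next suspect is the multichannel tips brushing or drawing up the pellet. Kit age is unlikely to matter unless the beads have frozen or dried.

Briefly spin the strips, leave them on the magnet for three to five minutes, and check that each pellet forms within the liquid. If it sits at the meniscus, adjust the tube height or use a low-elution-volume magnet. Then slowly withdraw 12 to 13 µL with the tips angled away from the pellets. If you need the full 15 µL, elute in 18 to 20 µL.

To separate the causes, give two strips the longer wait and transfer one with a single-channel pipette. If both are clean, it was timing. Carryover only with the multichannel points to tip position, while repeated failures at the same rack positions suggest magnet alignment.

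Your existing eluates should be usable. Return them to the magnet, or spin for a minute, transfer the clear liquid and measure again, since beads inflate A260. If tint survives both treatments, send us the lot number and rack model.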